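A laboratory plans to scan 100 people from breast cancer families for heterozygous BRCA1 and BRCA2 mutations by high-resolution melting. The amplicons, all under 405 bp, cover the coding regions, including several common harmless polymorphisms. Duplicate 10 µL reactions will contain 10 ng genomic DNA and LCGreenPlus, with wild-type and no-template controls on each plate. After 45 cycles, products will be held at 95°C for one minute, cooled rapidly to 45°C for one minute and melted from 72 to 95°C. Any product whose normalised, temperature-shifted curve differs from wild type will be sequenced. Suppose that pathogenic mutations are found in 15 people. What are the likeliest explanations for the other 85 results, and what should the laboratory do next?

Melting detects heterozygotes mainly because denaturing and reannealing creates mismatched heteroduplexes, which melt early and change the curve's shape. Could a polymorphism in the same fragment cancel that signal? It might offset a shift in homoduplex melting temperature, but it cannot repair the mutation's mismatch, and a second heterozygous site generally destabilises the heteroduplex further. Such a curve would still be abnormal and would be sequenced. With fragments this short, few small heterozygous changes should be missed.

Most of the 85 therefore probably have no pathogenic small coding mutation in either gene. Their family histories may reflect other genes, polygenic risk or chance, and some individuals will not have inherited their family's mutation. A minority may carry whole-exon deletions or duplications, which give normally melting products, or intronic or regulatory variants outside the amplicons.

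The laboratory should next test copy number by MLPA, then offer a panel including PALB2, CHEK2 and ATM, prioritising affected relatives. Unless a known familial mutation has been excluded, surveillance should still follow family history.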